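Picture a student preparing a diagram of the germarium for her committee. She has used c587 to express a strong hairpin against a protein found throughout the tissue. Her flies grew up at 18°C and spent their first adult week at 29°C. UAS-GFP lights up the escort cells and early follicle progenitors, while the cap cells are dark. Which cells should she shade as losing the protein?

She should shade escort cells, early follicle cells and cap cells too. Gal4 activity too weak to show GFP can probably still supply enough hairpin, and larval c587 activity may contribute. Even after cool rearing, expect reduced cap cell protein. Leave germ cells unshaded, and mark the terminal filament as presumably spared but unverified. The evidence is qualitative and covers few proteins, so she should stain under her exact schedule, identify cap cells independently of Gal4, and divide their background-subtracted intensity by that of control cap cells.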